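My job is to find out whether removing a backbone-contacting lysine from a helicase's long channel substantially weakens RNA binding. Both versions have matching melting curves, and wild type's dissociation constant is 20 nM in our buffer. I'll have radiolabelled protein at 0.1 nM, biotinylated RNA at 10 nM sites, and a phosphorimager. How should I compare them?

Misfolding is the usual worry, but the matching melting curves make it unlikely. More interesting is that I might judge a partial defect from a single endpoint. That fails when the endpoint is already at its limit, because strength can fall without moving it. In micromolar pulldowns, a channel missing one contact can give an almost normal band, probably because the other contacts suffice at those concentrations. Labs differ on this, so it needs checking when reagents are that concentrated.

My RNA, however, is at half the dissociation constant, and protein is negligible. Wild type will be about 33% bound. A twofold affinity loss gives 20%, and a tenfold loss about 5%. There is no surplus to hide behind.

An ordinary pulldown will do. I'll capture on streptavidin beads, wash both samples briefly and identically, subtract the no-RNA background, and compare recovery as a fraction of input.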